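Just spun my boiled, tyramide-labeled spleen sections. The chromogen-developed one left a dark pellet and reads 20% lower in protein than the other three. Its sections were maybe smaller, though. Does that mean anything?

Probably not much, so keep the sample. The 20% could easily be section size or assay variation, and the pellet is most likely insoluble chromogen, which needn't mean lost protein. Spleen pigment can darken pellets too, but should affect all four. Sections developed with ABC and Deep Space Black enrich much like unstained ones after hot SDS lysis, probably because it denatures avidin and frees the biotin. That's less certain with milder lysis, small inputs or other chromogens such as DAB, whose polymer may trap protein.

Keep the pellet and, if any of those apply, check before committing the beads:

1. Divide each yield by approximate section area, if you have photographs or neighboring sections. This shows whether size explains the 20%, though it doesn't establish that the labeled proteins came out.
2. Run equal protein from all four on a streptavidin blot with a total protein stain. A weaker smear in the developed sample means less available biotinylated protein, which matching total input won't reliably correct.
3. If the smear looks similar, do a small trial capture beside one undeveloped sample and blot the flow-through and eluate.

Unless it's clearly weaker, carry it forward at equal protein input and note its history. Check that it matches the others in total signal before normalization and by PCA, and that your conclusions hold without it.

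If it is clearly weaker, the best fix is to replace it with undeveloped sections from the same spleen, labeled the same way. You can try sonicating the pellet and reheating it in 4% SDS, 1% deoxycholate and 50 mM TEAB at 99°C for an hour, though recovery may be partial. If there's no tissue left, use the other three for the main analysis.

Next time, use that lysis throughout and develop one replicate in every group, so staining can't mimic a group difference.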